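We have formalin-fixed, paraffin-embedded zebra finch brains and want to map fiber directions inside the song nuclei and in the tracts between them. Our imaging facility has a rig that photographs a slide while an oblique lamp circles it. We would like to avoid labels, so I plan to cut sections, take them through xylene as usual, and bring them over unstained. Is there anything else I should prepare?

**Best answer:** Bring them over with the wax still in. That technique, computational scattered light imaging, relies on refractive index differences, which paraffin probably increases around fibers. After xylene, an unstained section is nearly transparent. Your tracts should remain measurable, but orientations in the gray matter of the nuclei are likely to vanish into noise. Staining brings back only some.

Cut at about 5 µm, dry below the wax's melting point, skip solvents and solvent-based mountants, and clean the bare glass. Set one fixed exposure on the waxed section, since stained-slide settings may saturate. With the lamp at about 45°, record a full circle in 10–15° steps. Divide each frame by a blurred, normalized diffuser image from the same angle. At each pixel, two intensity peaks roughly 180° apart give an orientation of (φ₁ + φ₂)/2, modulo 180°.

The evidence for the gray matter benefit is limited and mostly qualitative. Before dewaxing anything, check that your nuclei show clear peak pairs and coherent directions that recur in neighboring sections.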